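Enzyme bound to zeolite particles by a peptide can survive ordinary washes, receive a cold treatment with 0.5% glutaraldehyde, and still escape into a releasing solution. Anyone assaying only the particles might think it had been inactivated.

Microneedles held in skin by a loose weight can lift out during a test with a liquid drug reservoir. They then deliver nothing, and the drug seems unable to cross skin.

Each attachment suffices for preparation but fails in use.

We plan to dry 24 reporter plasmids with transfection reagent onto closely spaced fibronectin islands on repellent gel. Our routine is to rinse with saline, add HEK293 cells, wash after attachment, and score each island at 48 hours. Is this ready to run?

This plan also trusts a light attachment through liquid handling, which can move things unnoticed.

| Part | Enzyme | Needles | Array |
|---|---|---|---|
| Held object | Protein | Patch | DNA, new cells |
| Challenge | Releasing solution | Reservoir test | Rinses |
| False reading | Inactivation | Impermeability | Wrong reporter on an island |

Pilot it first. Crosslinking and clamping don't transfer to this job, but the rinses can be omitted. On dried lentiviral arrays, rinsing before seeding or after HEK293 attachment can increase cross-contamination, possibly through dislodgement, while undisturbed vector mostly stays put. That evidence is qualitative, and for plasmids only grounds for suspicion. Seed directly, allow 30 minutes at room temperature, and incubate in the same medium. Compare rinsed dishes from that print run, adopting a rinse only if DNA-free islands show less fluorescence.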